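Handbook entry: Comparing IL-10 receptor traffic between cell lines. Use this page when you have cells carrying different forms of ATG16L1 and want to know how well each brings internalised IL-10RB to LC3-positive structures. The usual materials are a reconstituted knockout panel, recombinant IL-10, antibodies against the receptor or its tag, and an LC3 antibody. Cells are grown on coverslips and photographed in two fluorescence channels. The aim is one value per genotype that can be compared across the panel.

Treat with bafilomycin A1 before adding cytokine. This choice matters most, because IL-10 by itself produces so little overlap that working and defective lines look alike. The likely explanation is that receptors pass through LC3 compartments quickly.

1. **Plate full-length and WD40-deleted cells with every batch.** They define the assay's range. Matched, stable LC3B expression is worth considering because performance with endogenous LC3 is uncertain.
2. **Preincubate all lines for one to two hours in complete medium containing 75–100 nM bafilomycin.** This probably holds passing receptors long enough to be seen. Although the compound stops WD40-dependent lipidation driven by the V-ATPase, it brings out the WD40-dependent IL-10RB signal.
3. **Do any surface labelling next, on ice and with drug.** Cold holds back uptake until stimulation.
4. **Switch to warm medium with drug and about 50 ng/ml IL-10.** Vesicles form in 5–15 minutes, so try stopping at 30.
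5. **Fix for five minutes in 100% methanol at −20°C.** This suits LC3 antibody staining.
6. **Record the fraction of each cell's receptor vesicles that carry LC3, and their total number.** WD40 loss reduces early vesicles too, which would confound a raw count of double positives.
7. **Check a drug-only sample and a channel-shifted image.** Accumulated autophagosomes can coincide with receptor by chance.
8. **Choose the shortest treatment that clearly splits the controls.** The times above are suggestions resting on little evidence.
9. **Calculate (variant − deletion)/(full-length − deletion).** Withhold rankings when the controls are indistinguishable, because the denominator is then mostly noise.

Colocalisation does not identify which membrane bears lipidated LC3. Test other receptors individually, and never use this trap for LC3-associated phagocytosis or ionophore-induced lipidation, which require V-ATPase activity.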